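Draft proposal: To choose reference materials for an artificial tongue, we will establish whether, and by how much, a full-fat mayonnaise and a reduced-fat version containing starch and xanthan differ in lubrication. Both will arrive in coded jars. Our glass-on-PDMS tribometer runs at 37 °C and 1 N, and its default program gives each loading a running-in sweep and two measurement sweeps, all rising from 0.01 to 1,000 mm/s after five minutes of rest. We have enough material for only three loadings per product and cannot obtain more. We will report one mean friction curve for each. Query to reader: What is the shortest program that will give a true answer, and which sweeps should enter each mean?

It helps to remember that a tribometer works on a sample while measuring it. Running-in is meant to settle the contact, and with a simple oil it leaves the lubricant much as it was. Mayonnaise, however, is a packed collection of droplets. Sweeping to 1,000 mm/s can merge those droplets, deposit oil on the PDMS and throw material out of the track. In the reduced-fat product it may also break swollen starch granules. The two measurement sweeps would then describe already worked material, and the products could look more alike, or more different, than they were when loaded.

Would five minutes of rest repair that? Xanthan can recover much of its structure, but merged droplets do not divide again. Close agreement between later sweeps would not reassure us either, since a damaged sample can be very repeatable. The first rising sweep is the only one that measures low speeds before exposure to high ones. It may include some settling of the contact, but that is a smaller concern than changing the food itself.

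Now consider the other conditions. Warming to 37 °C suits a tongue model, the initial rest lets the temperature settle, and a short run limits drying. The 1 N load is common to both products, and coded jars simply protect against bias. PDMS is less passive than it looks, because it retains oil and could carry one loading's film into the next. Finally, repeated sweeps are not independent samples, so dropping them still leaves three replicates per product.

Give each fresh loading five minutes of rest and one recorded rising sweep, with no running-in on the sample. Use a fresh, identically prepared PDMS surface each time. Average the three first sweeps for each product and report their spread. Shear damage is a risk rather than a certainty here, but I am fairly confident this best compares the products as supplied.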